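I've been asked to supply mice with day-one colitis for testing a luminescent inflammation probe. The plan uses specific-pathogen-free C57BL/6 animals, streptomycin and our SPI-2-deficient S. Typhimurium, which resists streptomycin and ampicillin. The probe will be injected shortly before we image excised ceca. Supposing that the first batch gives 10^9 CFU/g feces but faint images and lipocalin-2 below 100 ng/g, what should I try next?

The natural suspicion would be a bad gavage or a dead inoculum, but neither would yield that many bacteria.

I'd be looking at a preparation that had achieved occupancy without the reaction I wanted from it. Knocking down residents is never just a matter of making space. Each drug leaves a particular community, and how strongly the host responds can vary with that community while the incoming population stays the same.

So faint images would probably be an honest report of quiet ceca. We might reformulate or abandon a good probe without ever having shown it inflamed tissue. More Salmonella makes little sense in a gut that's already full, and waiting would sacrifice our time point for what may be only modest inflammation by day four.

The thing to change is the streptomycin. Having SPI-1 doesn't guarantee that a SPI-2 mutant will inflame the gut within a day of infection after that drug. With ampicillin, lipocalin-2 tends to be about a hundredfold higher. I couldn't have deduced that, since the trigger is unknown, and the evidence is narrow enough that I need to see it in our own mice.

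After rechecking the stock's resistance, I'd give a small batch 20 mg ampicillin sodium salt in 50 µL sterile water, as one gavage, and the usual 5 × 10^7 CFU 24 hours later. I'd want negligible lipocalin-2 before infection, much more than 200 ng/g the following day, and inflamed sections. Then I'd test the probe on ampicillin-pretreated animals, with the uninfected controls pretreated identically.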